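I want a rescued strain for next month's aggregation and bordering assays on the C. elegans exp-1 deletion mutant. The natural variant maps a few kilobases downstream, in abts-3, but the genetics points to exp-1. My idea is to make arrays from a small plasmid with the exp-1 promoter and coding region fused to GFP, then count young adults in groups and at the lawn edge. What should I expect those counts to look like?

Most people would reach for that small plasmid first, and for most worm genes it would do. Here I should expect the counts to stay mutant. A compact GFP-tagged exp-1 construct without the mapped interval does not rescue these behaviors, and I could easily misread that as having the wrong gene.

What does rescue is WRM0620bF02 together with WRM066cE09, covering 70 kb, including 26 kb upstream and 40 kb downstream. I can't economize by picking one, since neither is effective separately.

It is tempting to write "distant enhancer" in my notebook, but that is only a possibility, as is protection from silencing. The two clones also deliver twice the fosmid DNA and more neighboring genes. I can credit only the complete mixture, and I can't call 70 kb the minimum.

With that mixture, I expect consistent rescue of both aggregation and bordering. I'll copy it before changing anything, injecting each fosmid at 10 ng/µL with Pelt-2::GFP at 4.5 ng/µL, and I'll keep at least three independent lines for the assays.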